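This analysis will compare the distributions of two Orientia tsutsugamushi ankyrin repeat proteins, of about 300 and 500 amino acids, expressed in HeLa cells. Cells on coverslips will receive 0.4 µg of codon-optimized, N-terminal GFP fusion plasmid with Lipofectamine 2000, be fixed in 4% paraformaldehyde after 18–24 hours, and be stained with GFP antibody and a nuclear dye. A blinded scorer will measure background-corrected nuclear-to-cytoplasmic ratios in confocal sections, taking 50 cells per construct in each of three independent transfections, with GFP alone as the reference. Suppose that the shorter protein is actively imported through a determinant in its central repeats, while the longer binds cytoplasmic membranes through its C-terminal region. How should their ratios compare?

The shorter protein should give the higher nuclear-to-cytoplasmic ratio, above both 1 and the GFP reference, while the longer should fall below both.

GFP alone, at 27 kDa, diffuses through nuclear pores and should give a ratio near or slightly above 1. The shorter fusion, at roughly 60 kDa, diffuses through slowly, so active import will concentrate it in the nucleus. The longer fusion, at roughly 80 kDa, will be largely excluded by its size and held on membranes, probably giving a patchy or reticular cytoplasmic pattern.

Could GFP mask the targeting signals? That would be a real risk for an N-terminal signal, but these determinants are central and C-terminal, away from the tag. GFP also folds independently and is quite soluble, so there is little reason to expect aggregation to override either signal.

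We will average the 50 cells within each transfection and compare constructs using the three independent means. The expected order is the shorter fusion, then GFP alone, then the longer fusion.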